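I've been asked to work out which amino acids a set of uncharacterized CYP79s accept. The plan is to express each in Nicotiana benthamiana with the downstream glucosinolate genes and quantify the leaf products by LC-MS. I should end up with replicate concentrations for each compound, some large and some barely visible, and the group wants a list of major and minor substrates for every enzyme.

The minor substrates are where I could go wrong. My instinct is to subtract leaves that got everything except a CYP79, but the traces in those leaves can vanish once an active CYP79 is present. CYP79D2 does this to benzyl glucosinolate with the aliphatic core pathway, and CYP79A2 does it to 2-methylpropyl glucosinolate with the aromatic one. I could be deducting something my sample no longer contains and cancelling a real activity.

So I need two controls. One has no CYP79, and the other has an active CYP79 that doesn't use the amino acid I'm asking about. Both get exactly the same downstream strains and doses as the candidates. I'll measure every product in both, with detection limits well under the background.

Yields depend on the partner genes, so I'll run both core pathways, each with its own controls, as a way to look for extra products. Any chain elongation genes go in a separate treatment, since CYP79C2's benzyl glucosinolate drops out of detection when they join the aliphatic mix.

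Then I'll take each product in turn, calling the candidate mean M and the no-CYP79 mean B. If M significantly exceeds B, adding the enzyme increases that product, because suppression can't produce a surplus. If the product is absent from that control or M dwarfs B, plain subtraction will do.

For the rest, I'll give the enzyme's share as max(0, M − B) to M. Those bounds leave out sampling error and assume the enzyme doesn't boost the plant's own production. When M equals B, the signal could be entirely the plant's or entirely the enzyme's, so I'll write "unresolved".

Each table will name its pathway and list unsubtracted values next to both controls. For unresolved substrates the group cares about, I'll start by trying microsomes with that amino acid alone and measuring oxime formation.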